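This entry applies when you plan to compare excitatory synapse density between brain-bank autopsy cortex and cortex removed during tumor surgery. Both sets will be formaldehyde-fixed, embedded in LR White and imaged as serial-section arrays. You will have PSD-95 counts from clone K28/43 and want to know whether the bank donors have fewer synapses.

**Problem:** The surgical sections will label well, while the autopsy sections will look almost empty. Counting would falsely indicate massive loss.

**Cause:** K28/43 gives no specific signal in autopsy cortex, even with identical processing. The reason has not been identified.

**Check:** Stain 70 nm serial sections from an autopsy block and a proven surgical block together. Include K28/43, an independent PSD-95 antibody and anti-synapsin. Genuine puncta abut synapsin and usually occupy at least two sections. Nuclear label and lipofuscin do not count. Retain a clone only if it agrees with the independent antibody in both tissues. If both antibodies fail, review preservation and processing.

**Fix:** If only K28/43 fails, test its siblings K28/37, K28/74 and K28/77 on the bank tissue. All three label autopsy and surgical cortex. Whether they recover surgical-level densities in autopsy material is not established, so a remaining gap does not by itself prove loss. Stain both cohorts with one passing sibling, and report that limit with the comparison.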